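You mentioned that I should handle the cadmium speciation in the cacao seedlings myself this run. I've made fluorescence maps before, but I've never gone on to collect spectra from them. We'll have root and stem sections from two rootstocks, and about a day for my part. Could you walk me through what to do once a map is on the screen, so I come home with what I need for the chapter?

Use each map to choose a few tissues, then collect XANES from the same tissues in both rootstocks. Aim for three plants per rootstock, since replicate plants will matter more to the chapter than extra spots.

1. Check that the signal is really cadmium by viewing the fitted fluorescence spectrum. At the L3 edge (3.54 keV), potassium and argon interfere, while the K edge (26.71 keV) avoids that but gives broader features. Ask beforehand which we'll use.

2. Mark about three spots per section, covering bright and moderate areas. Try cortex, endodermis and stele in roots, and bark and wood in stems. Save the coordinates and a screenshot, and note where each falls on the map's intensity histogram.

3. Drive to each spot and centre it with a short line scan. Keep detector dead time below about 20%.

4. Load the beamline's usual scan. At the K edge, roughly 150 eV below to 300 eV above, with 0.5 to 1 eV steps across the edge, is reasonable. At L3, use about 30 below to 60 above, in 0.3 eV steps.

5. Overlay two or three quick scans at your first spot. If they change progressively, reduce the flux and use fresh positions. Keep frozen sections cold throughout.

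6. Repeat until the features stand clear of the noise, budgeting about 20 minutes per spot. Twelve sections will then take 12 hours, leaving the rest for maps, changes, standards and bulk spectra. Alternate rootstocks so that lost time doesn't unbalance the comparison.

7. Measure standards with the same settings, including cadmium with glutathione, malate or citrate, pectin and phosphate. Prepare these ahead, and scan a calibration foil every few hours and after any beam loss.

8. Bring frozen ground roots and stems from the same plants and measure them with a wide beam, dropping to two spots per section if time is tight. Spots that give clean spectra tend to be enriched, so bright and moderate ones can agree while missing dilute cadmium that is bound differently. Compare them with the bulk, and base claims about whole roots or stems on the bulk.

Normalize in Athena as you go, and log each filename against plant and tissue. Expect to distinguish sulfur from oxygen binding more confidently than individual ligands. If spots are too weak, widen the beam or merge by tissue, and let the bulk spectra carry the comparison.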